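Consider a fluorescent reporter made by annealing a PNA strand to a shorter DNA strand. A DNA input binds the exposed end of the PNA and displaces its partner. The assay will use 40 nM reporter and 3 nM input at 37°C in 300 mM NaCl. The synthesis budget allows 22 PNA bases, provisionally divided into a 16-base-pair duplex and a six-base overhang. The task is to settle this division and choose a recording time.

Give ten bases to the overhang, or toehold, and twelve to the duplex, checking that it remains stable at 37°C. Shortening the duplex barely affects speed, whereas each toehold base can be worth up to about twofold. Avoid self-complementary or purine-rich PNA.

The familiar plateau at six bases and 10⁶ M⁻¹s⁻¹ describes all-DNA reactions. Here the rate keeps climbing through ten bases and only approaches 10⁵ M⁻¹s⁻¹, probably in part because strong PNA–DNA pairs must be broken.

For excess reporter at concentration R, 90% signal takes t90 ≈ 2.3/(kR). At 40 nM, expect about 10 minutes at best, and allow 32 minutes in case k is 3 × 10⁴ M⁻¹s⁻¹. Record every 20 seconds for at least an hour.

These estimates come from a limited set of sequences, so measure your own rate. Fit a pure-input trace to F(t) = F₀ + A[1 − exp(−k_obs·t)], confirm the endpoint independently, and calculate k = k_obs/R. Doubling R should double k_obs. Use the measured k to set later recording times.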